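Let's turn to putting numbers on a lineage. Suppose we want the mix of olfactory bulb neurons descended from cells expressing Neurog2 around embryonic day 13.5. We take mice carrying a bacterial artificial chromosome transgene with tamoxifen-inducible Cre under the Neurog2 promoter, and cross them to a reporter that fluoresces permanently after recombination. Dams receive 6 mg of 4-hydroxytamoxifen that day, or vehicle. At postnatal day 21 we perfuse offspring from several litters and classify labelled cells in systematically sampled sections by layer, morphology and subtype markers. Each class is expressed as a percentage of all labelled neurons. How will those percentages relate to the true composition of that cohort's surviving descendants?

Inducible Cre enters the nucleus only while the drug is present, giving us a labelling window of roughly a day. Neurog2 is expressed transiently in dorsal progenitors, largely as they commit to becoming neurons, and recombination marks those cells and their progeny permanently. We will label only some of the eligible cells, but because we divide by all labelled neurons, overall efficiency cancels. The vehicle group reveals any drug-independent recombination.

Could the transgene also be active in neighbouring GABAergic progenitors? To distort our percentages, it would have to drive appreciable Cre expression in the wrong cells during that short window. A bacterial artificial chromosome carries long stretches of the gene's own regulatory DNA, which buffers it against insertion-site effects, and ventral progenitors normally keep Neurog2 off. Substantial misexpression would also be conspicuous, since those progenitors would supply large numbers of granule cells, which we are already scoring. Nothing here gives us reason to expect it, and occasional stray cells would barely move the proportions.

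Our percentages should therefore approximate the true composition of that cohort's surviving descendants, with the rarest classes estimated least precisely. At this labelling age, we expect mainly glutamatergic mitral and tufted cells, with a smaller share of juxtaglomerular neurons and few GABAergic interneurons. We calculate the mix for each animal and report its mean and variation across litters.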